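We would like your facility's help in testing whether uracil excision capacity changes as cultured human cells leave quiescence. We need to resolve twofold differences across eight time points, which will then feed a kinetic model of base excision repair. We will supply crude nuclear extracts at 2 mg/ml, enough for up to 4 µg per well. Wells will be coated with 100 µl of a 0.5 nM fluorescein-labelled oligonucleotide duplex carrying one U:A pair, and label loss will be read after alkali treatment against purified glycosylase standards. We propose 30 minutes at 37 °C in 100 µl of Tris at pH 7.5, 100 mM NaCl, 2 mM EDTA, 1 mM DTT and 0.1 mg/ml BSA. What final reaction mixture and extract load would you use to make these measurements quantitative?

The main issue is whether label loss will rise in proportion to the glycosylase in your extracts.

Your buffer suits the reaction. Uracil glycosylases need no magnesium, EDTA suppresses most nucleases, and alkali cleaves the abasic sites, so changing AP endonuclease levels should not matter. A U:A pair will report mainly UNG2, which is appropriate, although your model should treat the result as excision capacity rather than complete repair.

Substrate is scarce, at most 100 µl × 0.5 nM = 50 fmol per well. Active extracts could exhaust it and flatten twofold differences, but dilution into the range of the standards deals with that.

What the purified standards cannot correct is competition for the DNA. Taking an average protein mass of 50 kDa, 4 µg ÷ 50,000 g/mol = 80 pmol, and 80 pmol ÷ 50 fmol gives at least 1,600 protein molecules per duplex. Even a small fraction of DNA-binding proteins, such as the end-binding Ku, could cover the substrate. More extract could then give less excision, and this masking might change as cells leave quiescence. BSA will not prevent it, whereas uracil-free competitor DNA should divert those proteins. Competitor can also slow the glycosylase, so it should be modest and present in the standards too.

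I would use 100 µl of your Tris at pH 7.5, 100 mM NaCl, 2 mM EDTA, 1 mM DTT and 0.1 mg/ml BSA, plus 1 µg of unlabelled, sheared, uracil-free duplex DNA, for 30 minutes at 37 °C. Start with 1 µg of extract per well.

As the one precaution, first run twofold dilutions from 4 µg downward on quiescent and proliferating extracts, with and without competitor, and lower the common load if halving it does not halve the standard-equivalent activity. I am fairly confident this will resolve twofold changes, though less sure of the exact competitor and extract amounts.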